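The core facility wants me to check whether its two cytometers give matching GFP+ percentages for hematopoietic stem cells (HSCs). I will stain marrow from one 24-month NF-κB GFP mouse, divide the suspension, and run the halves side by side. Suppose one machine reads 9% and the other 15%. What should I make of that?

An old reporter mouse makes me pause, because there is an NF-κB GFP line in which HSC positivity decreases with age while endogenous markers of basal signaling, examined separately, increase. That matters whenever someone turns young and old percentages into a claim about signaling. Such a claim needs several endogenous markers, with stimulation and replating serving to describe the reporter rather than prove a mechanism.

Here, though, both machines receive the same stained suspension. Whatever age has done to these cells is present equally in each half and cannot create a gap between instruments. Comparing the percentages directly is the right test.

I will run the usual quality control beads, set compensation on each machine, apply equivalent HSC gates, and place each GFP boundary using the same nontransgenic control. Since HSCs are rare, I will collect enough events and repeat the acquisitions to see whether the gap exceeds counting noise. If it persists, I will examine detector sensitivity and gate placement, and report it to the core as a measurement difference.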